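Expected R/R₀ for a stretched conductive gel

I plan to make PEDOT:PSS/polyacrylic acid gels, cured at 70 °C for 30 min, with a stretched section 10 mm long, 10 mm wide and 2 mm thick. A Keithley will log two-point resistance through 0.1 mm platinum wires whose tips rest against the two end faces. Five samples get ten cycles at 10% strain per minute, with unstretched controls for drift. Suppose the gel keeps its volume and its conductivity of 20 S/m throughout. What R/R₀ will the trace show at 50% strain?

A two-point measurement adds the resistance of the gel to that of both contacts. The gel itself starts at L/(σA) = 0.01/(20 × 2 × 10⁻⁵) = 25 Ω. At constant volume and conductivity, its resistance scales with length squared, so it reaches about 56 Ω at 50% strain, a 2.25-fold rise.

Could the contacts hide that rise? Here the current must funnel through tips only 0.05 mm in radius. Treating each as a disc gives a spreading resistance of 1/(4σa), roughly 250 Ω per tip, even with perfect contact. Together they contribute about twenty times the gel's resistance.

**The trace will therefore show roughly (500 + 56)/(500 + 25) ≈ 1.06**, provided the contacts stay unchanged. Any shift in tip pressure could swamp even that, and unstretched controls cannot correct for it. The gel would look almost insensitive to strain when it is not.

Use four-point measurement, with current supplied at the ends and two inner voltage probes that move with the gel. You should then recover about 2.25.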